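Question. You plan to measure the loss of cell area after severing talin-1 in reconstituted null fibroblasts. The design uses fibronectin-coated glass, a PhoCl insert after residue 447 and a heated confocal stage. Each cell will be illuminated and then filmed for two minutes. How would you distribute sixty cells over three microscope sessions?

Model answer. The timetable assumes that a loaded connection opens almost as soon as it is told to. If it doesn't, every replicate shares the same failure, and repetition merely makes a false negative more precise. These sixty cells would probably stay spread, suggesting that cell shape hardly depends on talin's linkage.

The construct therefore needs changing first. Despite the tension on talin, PhoCl and PhoCl2c give no collapse at about 1,000 mW/cm² of 405 nm light. The reason is unknown.

Join the fragments with AsLOV2(V416L) and Zdk2 instead. This noncovalent pair bears talin's loads well enough to support spreading in darkness, opens under repeated 458 nm pulses near 3 mW/cm², and rebinds slowly. Collapse should take tens of seconds, so two minutes is adequate. In each session, use an independent culture and alternate ten switchable cells with ten identically lit cells carrying light-insensitive AsLOV2.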